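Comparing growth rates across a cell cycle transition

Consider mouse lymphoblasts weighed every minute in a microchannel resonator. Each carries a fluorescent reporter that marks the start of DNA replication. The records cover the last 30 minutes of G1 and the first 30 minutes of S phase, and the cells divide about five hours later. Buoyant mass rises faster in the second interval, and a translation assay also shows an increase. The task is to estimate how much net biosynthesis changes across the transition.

Buoyant mass counts small dissolved substances as well as macromolecules. This matters just after mitotic entry, when animal cells swell by roughly 10–20% and accompanying solutes can steepen the trace, even while protein synthesis is also rising. A slope from that period should be remeasured with swelling inhibited, for example by EIPA, with a check that the inhibitor leaves translation unchanged.

These records, however, span the start of S phase. Mitosis is hours ahead, and the previous division's swelling reversed in anaphase. Mitotic swelling contributes to neither interval, so the ordinary analysis applies and no inhibitor group is needed.

Fit a straight line to each interval and calculate the specific rate as the slope divided by that interval's mean mass. This allows for larger cells gaining more mass per minute. Divide each cell's S-phase rate by its G1 rate, then report the mean ratio with a confidence interval across cells. A ratio above one indicates faster net accumulation per unit mass. Material that the cell makes and secretes is not counted.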